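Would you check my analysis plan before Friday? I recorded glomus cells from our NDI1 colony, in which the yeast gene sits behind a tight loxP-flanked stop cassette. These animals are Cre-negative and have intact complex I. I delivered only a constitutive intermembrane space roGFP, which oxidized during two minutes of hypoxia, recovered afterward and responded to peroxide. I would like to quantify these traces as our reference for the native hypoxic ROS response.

Go ahead as planned. When NDI1 is expressed, it can turn the hypoxic fall in matrix ROS into a rise, even beside intact complex I, so a normal intermembrane trace needs a matrix measurement alongside it. Your cells have no Cre, however, so the stop cassette remains and NDI1 is silent.

Subtract background, calculate R = F400/F484, and subtract each cell's baseline from its value just before reoxygenation. Average those changes within each mouse, and report them as the native intermembrane response. You need no additional probe for that purpose.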